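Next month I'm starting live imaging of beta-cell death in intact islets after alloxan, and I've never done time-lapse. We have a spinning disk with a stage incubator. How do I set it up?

I'd image immobilised mouse islets with a dead-cell dye and add alloxan on the stage. The main trap is alloxan itself, which has a half-life of about 90 seconds in warm, neutral buffer.

1. Rest islets overnight, then let 100 to 150 µm ones attach to laminin-coated, glass-bottomed chambers for a day or two. Thin Matrigel helps if they wander.
2. Identify beta cells with a reporter if available, ideally nuclear GFP with far-red DRAQ7 for death. Otherwise, use about 1 µg/mL propidium iodide and immunostain for insulin afterwards. Avoid repeated Hoechst imaging, which is phototoxic.
3. Equilibrate the stage for at least an hour at 37 °C with humidity and 5% CO2. Use phenol red-free medium and hardware autofocus.
4. Start with a 20x objective, 3 µm steps through the bottom 40 to 50 µm, low laser power and 100 to 200 ms exposures. Deeper cells will be poorly resolved. Image five islets per condition every 10 minutes for 12 to 18 hours.
5. Record a 30-minute baseline in Krebs buffer with 2 to 3 mM glucose, since high glucose protects against alloxan.
6. Make a fresh 100x alloxan stock in ice-cold 1 mM HCl and dilute it at the moment of addition. Pilot 0.5, 1 and 2 mM for 15 to 30 minutes, then gently return to medium containing dye.
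7. Include imaged vehicle controls, plus vehicle islets imaged only at the start and end to reveal phototoxicity.

Count newly dye-positive nuclei per imaged volume, treating each mouse as a replicate. Dying cells lose soluble reporters, so assign identity from earlier frames.

If medium changes dislodge the islets, treat them off the stage and mount afterwards, accepting that you'll miss the earliest events. Before the real experiment, do an overnight run with untreated islets to catch drift and evaporation, and add detergent at the end to confirm that the dye reports death.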